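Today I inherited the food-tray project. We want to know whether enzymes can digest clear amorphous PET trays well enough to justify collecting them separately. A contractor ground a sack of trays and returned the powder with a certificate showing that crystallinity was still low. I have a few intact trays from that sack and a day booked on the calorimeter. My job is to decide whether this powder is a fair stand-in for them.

What could the certificate miss? Noncrystalline PET includes a mobile part that enzymes attack easily and a rigid part that resists them. Grinding can turn the first into the second, probably through frictional heat, with crystallinity unchanged. I could end up blaming the trays for the contractor's milling.

Only mobile chains contribute to the glass-transition step, so its height is what I most need. I'll run tray and powder in triplicate at 10 °C/min, calibrating heat capacity and using first heatings, since melting would wipe out the evidence.

I'll project both baselines to the transition midpoint and divide the gap in W/g by 0.167 K/s. That result over 0.405 J/(g·K) is my mobile share. Melting enthalpy minus the magnitude of cold crystallization, over 140 J/g, is my crystalline share. The remainder is rigid.

If more than about five percentage points have moved from mobile to rigid, I'll request fresh, pre-frozen, cold-milled powder. That cutoff is unproven, so I should digest size-matched cooled and uncooled powders to see whether release tracks the mobile share.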